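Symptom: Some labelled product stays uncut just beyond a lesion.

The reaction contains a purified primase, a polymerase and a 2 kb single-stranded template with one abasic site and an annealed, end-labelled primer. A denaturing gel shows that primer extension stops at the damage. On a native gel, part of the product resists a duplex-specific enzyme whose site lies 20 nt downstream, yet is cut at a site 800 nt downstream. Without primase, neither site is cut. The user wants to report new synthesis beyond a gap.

Hastily dismissing this band as contamination would discard a valid result, and adding more nearby cuts could destroy real products with short gaps.

That suspicion belongs to reactions in which a fork copies both strands of a duplex. There, lagging-strand daughters can survive a cut about 20 nt past a leading-strand lesion, and they are also double-stranded farther downstream. The remedy in that setting is to stagger sites out to roughly 85 nt and identify the survivors by their nascent strands.

Here the template is single-stranded. There is no second parental strand to copy, so no lagging-strand daughter can form. Every labelled molecule contains the damaged template.

Go ahead with the two digests as planned. Resistance at 20 nt indicates that this site remains single-stranded, and primase-dependent cleavage at 800 nt shows that new duplex has formed beyond it. Include fully duplex DNA to confirm that both enzymes cut to completion. Report priming and extension downstream of a gap, noting that gaps ending before the near site go uncounted.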